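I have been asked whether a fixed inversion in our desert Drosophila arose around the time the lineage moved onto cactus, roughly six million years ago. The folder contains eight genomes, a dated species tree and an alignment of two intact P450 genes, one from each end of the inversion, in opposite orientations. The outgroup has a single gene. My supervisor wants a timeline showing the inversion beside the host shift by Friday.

The whole comparison rests on which event I date. I could convert P450 divergence into years, assuming that staggered breaks produced the copies and the inversion at once. But if the genes already sat in tandem and the inversion split them, I would see the same layout, and I might wrongly put the inversion millions of years before the host shift. The outgroup cannot settle this, since the duplication could postdate its split. Nor can I just prefer one event to two, because inversions do break between existing duplicates.

1. I will get the inversion's age range from the species first. The carriers' common ancestor sets the younger limit, and their split from the nearest noncarriers sets the older one.
2. I will align the two ends with each other and with an uninverted chromosome, keeping the noncoding DNA. Shared spacer and broken genes would favor staggered breaks. Two intact P450s point toward an older pair.
3. I will build a gene tree with neighboring P450s and the outgroup gene. Side-by-side copies in a close noncarrier would be strong evidence that duplication came first.
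4. I will calculate T = K/(2r) and its uncertainty, using corrected synonymous divergence for K and 0.011 substitutions per site per million years for r.
5. If T fits the range and the structure indicates staggered breaks, T can date the inversion. Otherwise I will draw the inversion as a bar spanning the range and give the duplication its own symbol.
6. If neither species nor structure is informative, I can say only that the inversion is no older than about T, which cannot establish that it coincided with the host shift.

The caption needs two cautions. Ancestral polymorphism could put the inversion before my bar, and gene conversion continuing after the inversion would invalidate T as a maximum.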